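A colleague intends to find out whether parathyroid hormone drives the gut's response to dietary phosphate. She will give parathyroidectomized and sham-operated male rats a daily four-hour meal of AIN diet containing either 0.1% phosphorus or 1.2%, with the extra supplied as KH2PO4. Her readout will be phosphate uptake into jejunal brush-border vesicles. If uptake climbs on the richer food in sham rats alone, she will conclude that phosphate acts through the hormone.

The surgery is well controlled, but the food is not. KH2PO4 delivers acid along with phosphate, and a chloride salt in the control diet would not reproduce it. On this meal schedule, dihydrogen salts can push uptake upward, whereas jejunal vesicles show no such increase when every diet is at pH 7.2. If acidity is behind the increase, she could end up describing the hormone's role in a response to acid.

The picture varies from one laboratory to another, so she should establish it in her own rats before operating. She should prepare a third diet with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, allowing for its sodium and nearly 2% potassium. She should then slurry each food identically in water and verify that the blend matches the low-phosphorus diet in pH. Small groups of intact rats can receive the three diets concurrently, with the same meal and sampling times.

An increase confined to the original food should be reported as an effect of the KH2PO4 diet. I recommend postponing surgery until this pilot is done, then testing the hormone's role with the matched diets.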